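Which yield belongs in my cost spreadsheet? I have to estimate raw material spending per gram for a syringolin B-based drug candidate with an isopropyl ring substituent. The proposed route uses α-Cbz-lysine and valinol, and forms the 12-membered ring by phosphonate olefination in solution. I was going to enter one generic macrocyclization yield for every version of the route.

The figure depends on the precursor. Enter roughly 80–90% if its lysine ε-nitrogen carries 2,4-dimethoxybenzyl, and 20–60% if the group is absent. Upstream cost scales as one divided by closure yield, so doubling that yield halves precursor spending. Give no such credit for substituting the amide beside the aldehyde, which prevents closure in the phenylalaninol case at least.

Base your estimate on the ε-substituted route. Add a reductive amination with 2,4-dimethoxybenzaldehyde ahead of phosphonoacetylation, including its losses, and charge one TFA/thioanisole step for removing both that group and Cbz.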